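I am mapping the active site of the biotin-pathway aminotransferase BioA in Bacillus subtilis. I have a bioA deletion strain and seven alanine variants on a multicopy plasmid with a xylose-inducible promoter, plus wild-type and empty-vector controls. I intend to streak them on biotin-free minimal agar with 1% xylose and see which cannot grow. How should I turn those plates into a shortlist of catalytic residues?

A bacterium needs so little biotin that normal growth can reflect only a sliver of normal enzyme activity. With full induction, a severely impaired BioA could meet that need and make an essential residue look dispensable.

Make biotin-free plates without xylose your deciding test, provided the wild type grows well there and the empty vector does not. If the wild type fails, raise xylose from zero and use the least that works. Include 0.1 U/mL avidin in all biotin-free plates. Streak every strain in parallel with 1% xylose, and on biotin without avidin to confirm viability.

Shortlist variants that grow only with full induction, since that pattern is compatible with losing a catalytic residue. Also shortlist viable variants that fail at both expression levels. Those matching the wild type at low expression probably retain their catalytic residues. If all grow, reduce copy number and recheck the wild type.

The evidence for such rescue is narrow and comes from esterase work, so your paired plates must show whether BioA behaves likewise. Check candidates for folding and assay purified proteins across a dilution series.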